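A protein dimer that survives the detergent in a gel can give a strong band with one antibody and none with an antibody to SUMO, a small protein attached to it. Separate the subunits and the SUMO appears. Leftover structure presumably kept it out of reach.

Similarly, when the protein α2δ1 is pulled down with different partners, an antibody to its middle can miss pools that an antibody to one end finds, possibly because sugars lie in the way. Both assays count only what the probe can touch.

**Exercise**

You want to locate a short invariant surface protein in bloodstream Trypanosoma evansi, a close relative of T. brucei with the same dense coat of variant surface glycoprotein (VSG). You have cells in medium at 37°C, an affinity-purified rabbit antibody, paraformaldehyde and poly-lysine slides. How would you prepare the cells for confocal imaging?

**Solution**

Detection depends on a probe reaching a small target among taller neighbours. Anything that closes that route makes the target seem rare. The short protein corresponds to SUMO or the middle of α2δ1, and VSG to whatever covers them, so a well-stocked surface could look bare.

The blots can be rescued afterwards, but here the barrier needs preventing. In T. brucei, formaldehyde at 37°C can abolish staining beneath the coat, probably by cross-linking mobile VSG over it. Triton does not restore the signal, whereas fixing chilled cells preserves it. Suspect the same in T. evansi.

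Dilute the cells with five volumes of ice-cold PBS containing 10 mM glucose and 40 mM sucrose. Pellet at 4°C, wash and resuspend cold, then add an equal volume of cold 6% paraformaldehyde for 10 minutes at 0°C. Compare with a portion fixed at 37°C, each with and without 0.1% Triton. If only the cold portions stain, adopt cold fixation.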